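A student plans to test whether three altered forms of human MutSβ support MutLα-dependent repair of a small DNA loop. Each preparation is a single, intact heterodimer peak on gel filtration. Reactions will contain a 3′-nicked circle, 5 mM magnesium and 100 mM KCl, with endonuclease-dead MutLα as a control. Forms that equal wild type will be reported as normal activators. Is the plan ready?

Aggregation is the usual concern with altered proteins, but the gel filtration profiles argue against it.

The less obvious issue is that a broad finding of "no defect" will rest on one level of challenge. A contribution can be undetectable when the test never calls heavily upon it. In isolated mouse colon, blocking the peptide substance P leaves nerve firing unchanged during brief inflation, probably because little is released. The same block reduces firing during long, strong inflation.

The single buffer may be this student's brief inflation, and a damaged protein contact may be the contribution it overlooks. She would then overrate the altered proteins. Her dead-enzyme control shows that incision is needed, but cannot show that activation is robust.

With yeast Msh2-Msh6, fully endonuclease-dependent repair can look normal at 100 mM KCl although the mutant activates nicking very poorly at 140 mM. Low salt plausibly supports weakened binding. The evidence is one mutant, so whether MutSβ behaves similarly must be tested.

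She should total the salt from every addition, including protein stocks, and compare each form with wild type at 100 and 140 mM. If wild type falters, she should use the highest concentration it tolerates. Direct nicking assays belong at identical totals, with background-subtracted activity ratios from three experiments reported separately for each concentration.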